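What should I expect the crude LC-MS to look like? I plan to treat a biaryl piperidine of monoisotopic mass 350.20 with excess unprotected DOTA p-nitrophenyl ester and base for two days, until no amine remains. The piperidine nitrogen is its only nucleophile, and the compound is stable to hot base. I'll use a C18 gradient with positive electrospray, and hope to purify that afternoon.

**Best answer:** Most people would worry about attaching two chelators, but your ligand offers only one site.

Count the reactive sites on the piece being attached, however. When that piece is unprotected, one correctly joined product can turn up in several modified forms. They make the reaction look dirtier than it is, particularly if the modifications come off easily.

Here DOTA brings three spare carboxylic acids, and the conjugate can appear with up to three p-nitrophenyl groups, presumably on those acids, by an unknown route. Expect the protonated product at m/z 737.4, possibly followed by later peaks at 858.4, 979.4 and 1100.4. I can't predict their proportions. If you counted only the first as useful, you would underestimate the coupling and discard the rest.

Those three heavier species are heat-labile precursors of your product, so leave room in the afternoon to recover them. If any appear, stir the whole basic reaction mixture at 70 °C for 3 hours before concentrating it. Then inject a cooled sample. The later peaks should have gone and the 737.4 peak should be larger, at which point you can start the HPLC.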